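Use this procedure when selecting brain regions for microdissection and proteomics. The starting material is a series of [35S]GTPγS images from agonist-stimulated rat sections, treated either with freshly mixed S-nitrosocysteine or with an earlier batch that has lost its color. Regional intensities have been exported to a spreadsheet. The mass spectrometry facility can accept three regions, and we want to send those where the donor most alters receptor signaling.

1. Assay the earlier batch against untreated and pH-matched vehicle sections before choosing regions. Colorless CysNO may still be active: after two days of air and light, it can all but erase stimulated binding, unlike fresh CysNO, which increases muscarinic responses. A fresh-minus-old map could simply highlight wherever signaling is normally strongest.
2. Cover several receptors, including adenosine A1, because fresh donor has little effect there. Suppression throughout points to nonspecific interference and rules out the batch as a reference. The evidence covers only one aging condition, so a batch shown to be inactive remains usable.
3. Score regions as 100 × (donor agonist − donor basal) / (untreated agonist − untreated basal), using fresh donor. Separate basal values matter because the donor can elevate them.
4. Require the change to disappear with 1 mM reduced glutathione during labeling, recur with fresh S-nitrosoglutathione, and be absent with nitroprusside and 8-bromo-cGMP. These checks support S-nitrosylation, while leaving S-thiolation open.
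5. Submit the three qualifying regions farthest from 100 percent, since both increases and decreases matter.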